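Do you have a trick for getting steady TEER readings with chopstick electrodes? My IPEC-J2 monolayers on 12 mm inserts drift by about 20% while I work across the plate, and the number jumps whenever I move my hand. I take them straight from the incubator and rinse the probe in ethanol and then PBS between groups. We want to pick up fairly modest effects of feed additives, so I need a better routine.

The trick is to let the temperature settle and take your hand off the probe. Resistance rises as the plate cools, which probably explains the drift, while the jumps come from changing electrode position.

1. Prepare the probe beforehand. Disinfect in 70% ethanol for about ten minutes, air dry, and equilibrate in medium for 15 minutes. Between groups, rinse only in medium at the measuring temperature, since ethanol followed by PBS can unsettle readings.

2. Hold the temperature constant. I'd use a 37°C warming plate and take out one plate at a time. Otherwise, allow 20 to 30 minutes at room temperature, with 10 to 25 mM HEPES to limit pH drift.

3. Keep volumes identical, typically 0.5 mL inside and 1.5 mL outside. Measure before feeding, or at least an hour afterwards.

4. Clamp the probe upright, with the long leg just touching the well floor and the short leg submerged but clear of the cells. Don't squeeze the legs together.

5. Read at three positions around each insert after a fixed wait, say ten seconds, and average them as one measurement.

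6. Subtract a cell-free insert in the same medium, then multiply by membrane area, usually 1.12 cm². Check a blank containing each additive too, since salts and acids can alter conductivity.

7. Spread treatments across the plate and reread the first well at the end. Aim for agreement within about 5%.

For modest effects, wait until TEER plateaus, express each insert relative to its own baseline, and compare with vehicle controls at the same time. Use four to six inserts per group in at least three independent experiments.

If a blank still jumps with the probe clamped, check the meter with its test resistor, inspect the cable, and clean or replace the electrode. If positioning remains the limit, an EndOhm chamber is the most worthwhile upgrade.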